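Dear student,

Restoring a gene's original version is meant to test whether evolved bacteria need their mutation to use a nutrient. If the starter culture contains that nutrient, though, new compensating mutants probably multiply beforehand, making a necessary mutation look dispensable. Merely preparing handicapped cells can select for a way around the handicap. Now consider your project.

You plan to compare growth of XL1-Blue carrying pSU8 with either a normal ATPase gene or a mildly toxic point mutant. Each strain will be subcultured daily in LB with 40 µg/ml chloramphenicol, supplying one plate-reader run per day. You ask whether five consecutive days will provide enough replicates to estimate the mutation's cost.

Your subcultures, like that starter, give a disadvantaged population time to be replaced by fitter variants. Chloramphenicol supplies the pressure that the nutrient did. Later runs could understate the cost, and would all inherit the same error.

You can't simply omit this pressure, since it maintains the plasmid. But in these vectors, 25–40 µg/ml can select insertion of host IS10 just before cat, probably raising resistance. The insert survives untouched while the backbone lengthens by 1.3 kb.

So start each replicate from a separate fresh transformant, using about 10 µg/ml throughout, once you know that this stops the untransformed host. Digest plasmid from every assayed culture beside the starting DNA, using enzymes that leave IS10 uncut. Check both variants, since one substitution can change susceptibility, and count only cultures whose backbone is the original size.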